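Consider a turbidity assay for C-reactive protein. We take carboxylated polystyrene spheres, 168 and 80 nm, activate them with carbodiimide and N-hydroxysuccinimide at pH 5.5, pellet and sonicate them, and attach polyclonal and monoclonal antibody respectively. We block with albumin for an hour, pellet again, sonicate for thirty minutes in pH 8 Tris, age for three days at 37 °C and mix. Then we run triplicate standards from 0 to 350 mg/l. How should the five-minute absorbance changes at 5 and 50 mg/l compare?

Activation removes some of the charge that keeps the spheres apart, and pelleting presses them together, so we might ask whether the preparation itself makes clumps that could pass for agglutination. To do so, they would have to form during the five-minute reading and vary with the standard added. Sonication ordinarily redisperses the pellets without deforming polystyrene, which stays rigid up to roughly 100 °C, and albumin and pH 8 help keep the spheres apart. Any remaining clusters enter every cuvette from the same mixture and belong to the starting absorbance, which we subtract. Any slow drift appears in our zero standard too.

We therefore expect a clearly larger absorbance change at 50 mg/l than at 5 mg/l, probably severalfold. At 5 mg/l, bridging of the large, strongly scattering polyclonal spheres supplies most of a small signal. At 50 mg/l, more bridges form, and the small monoclonal spheres, which pentameric CRP can also link, extend the response. Because the curve bends, the ratio need not be tenfold, and we read unknowns from the full calibration.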